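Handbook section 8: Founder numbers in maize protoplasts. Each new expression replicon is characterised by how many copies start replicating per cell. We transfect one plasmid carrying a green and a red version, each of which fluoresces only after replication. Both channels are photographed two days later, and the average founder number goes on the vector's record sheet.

Estimate founder number and colour share together.

1. Count green-only (G), red-only (R) and double-positive (B) cells per transfection, because the double-positive fraction alone gives only a lower bound.
2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). With independent Poisson founders, each colour's absence among cells showing the other reveals its mean.
3. Record the mean founder number, λ = λg + λr, and the green share, λg/λ. A shared plasmid equalises delivery, but founding can remain so uneven that assuming 50:50 halves the estimate.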